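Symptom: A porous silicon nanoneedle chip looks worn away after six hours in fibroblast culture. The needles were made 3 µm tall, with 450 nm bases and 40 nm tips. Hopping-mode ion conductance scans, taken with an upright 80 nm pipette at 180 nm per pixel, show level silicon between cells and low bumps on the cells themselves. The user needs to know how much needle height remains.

Most people first rescan with smaller pixels. That samples the apex better but leaves the walls just as hard to sense. Their angle from vertical is arctan[(450 − 40)/(2 × 3000)], about 4°, so the current may not reach the setpoint until the pipette nears the substrate. Whole needles can vanish, and the bumps could be either stumps or membrane around intact needles.

Change the approach direction instead:

1. Incline the pipette and its hopping axis to about θ = 33° above the chip.
2. For needle height H, set hops above H/sin θ, here just over 5.5 µm. Expect shadows of H/tan θ, about 4.6 µm, and rotate the chip to see into them.
3. Correct the slope of the step-like traces and calculate height as w sin θ + u cos θ, with w pointing back along the pipette and u perpendicular and upward.
4. Compare shapes with electron micrographs, and measure noise on a grid at this angle.

Evidence for this failure is limited, and sideways contact remains possible. Test your settings on an unused chip and inspect it afterward.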